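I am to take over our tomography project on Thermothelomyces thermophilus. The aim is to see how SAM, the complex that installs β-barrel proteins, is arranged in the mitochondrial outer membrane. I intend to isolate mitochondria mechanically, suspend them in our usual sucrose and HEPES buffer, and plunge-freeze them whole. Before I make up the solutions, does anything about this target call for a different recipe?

A tomogram is computed from tilted views of a frozen specimen, so it records whatever arrangement existed at freezing. Could my preparation create a false one? SAM from this fungus does form artificial dimers when extracted and purified in detergent. With LMNG or GDN extraction followed by GDN purification, adding 200 mM arginine early favors single complexes. But my mitochondria are frozen whole. SAM never meets detergent or leaves its membrane, so there is no such artifact to correct. I'll make the usual sucrose buffer and go ahead.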